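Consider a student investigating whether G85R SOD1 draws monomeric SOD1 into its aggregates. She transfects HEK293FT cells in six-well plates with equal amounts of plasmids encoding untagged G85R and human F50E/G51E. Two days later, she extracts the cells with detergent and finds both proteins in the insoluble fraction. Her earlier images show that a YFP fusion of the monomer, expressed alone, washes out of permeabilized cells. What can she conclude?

A pellet band arises whenever protein resists extraction and sediments, whatever made it insoluble. Under these conditions, untagged F50E/G51E does so by itself, about as strongly as the ALS mutant A4V, although the purified protein is nearly native. Attributing the whole band to G85R therefore overstates recruitment. The washout images offer no protection, because they measure a different property of a different construct.

The student must first repeat the extraction on cells expressing only the untagged monomer, at the same level and for the same time. Wild type and A4V provide low and high standards. For each sample, she divides the pellet signal by the supernatant signal. Only a monomer value near the low standard would justify her original readout.

Given a high value, she should compare ratios with and without G85R at both 24 and 48 hours. Co-expression can reduce insolubility early on, so the baseline cannot simply be subtracted. A shift shows mutual influence, while shared aggregates require separate evidence, such as retention in mutant inclusions that survives swapping the fluorescent tags.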